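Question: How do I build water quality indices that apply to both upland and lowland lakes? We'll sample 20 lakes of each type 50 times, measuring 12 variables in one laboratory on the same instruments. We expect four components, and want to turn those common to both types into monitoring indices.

Best answer: Disagreement between laboratories, the standard headache, won't arise with only one involved.

The delicate part is recognizing one pattern in two imperfect datasets. Models fitted apart soak up different noise and can slice the same variation along different axes, which exaggerates how unlike they are. A nutrient gradient present in all your lakes could thus look different in upland and lowland PCAs, costing you a good index.

Avoid screening separate PCAs for congruence of .95. Even optimally rotated, exactly shared components often fail, so something like .89 rules out very little. Standardize within lakes and use common and cluster-specific simultaneous component analysis, with lake types as clusters. Fit every split from four common components to none, and plot explained variance. Look for the largest common set that fits almost as well as letting everything differ. Compare adjacent splits, since merely similar components can be merged, and base your indices on the common loadings, rotated apart from the rest.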